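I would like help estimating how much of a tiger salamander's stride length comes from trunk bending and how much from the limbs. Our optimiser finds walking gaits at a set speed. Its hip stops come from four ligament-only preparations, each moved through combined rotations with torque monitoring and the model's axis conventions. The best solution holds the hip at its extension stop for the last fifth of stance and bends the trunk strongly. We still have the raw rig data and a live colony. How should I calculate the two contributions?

Most people would straighten the model's trunk, replay the limb motion and attribute the lost stride length to bending. Here, that could mostly measure your hip stop. The optimiser is pressed against it and may be bending the trunk to recover reach that a living hip would supply.

Walking hips can extend around 20° beyond a small cadaver sample, and specimens can disagree by tens of degrees. Support for the first figure is limited and the cause is unsettled, so establish the allowance for your animals.

1. Tabulate each specimen's endpoints and the other two rotations there. Total excursion alone can hide a range shifted toward extension.
2. Examine sampling and stopping torque near the late-stance pose, and note whether the mount fixed together bones that normally move separately. If material allows, test higher torques, dropping any trial that loosens or tears tissue.
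3. Withhold each cadaver and measure how far it exceeds the others. Even with unbiased measurements, a fifth animal has a one-in-five chance of exceeding the maximum of four. Shared undersampling will not show up here.
4. Optimise again with stops widened in stages, guided by that variation. Forbid bone interpenetration and disarticulation throughout.
5. For poses outside the measured range, calculate arccos((trace(AᵀB) − 1)/2), with A the simulated rotation matrix and B the nearest sampled one. Compare this with the excesses from step 3.
6. Record your live animals at the modelled speed, preferably with biplanar X-ray video, and compare hip poses throughout the stride. Give this the most weight, because an allowed gait need not be one they use.
7. Now calculate the trunk's share for each solution as one minus the ratio of straight-trunk stride length to full stride length.

Report the share under both measured and widened stops. If it changes substantially, leave it as a range until the living poses distinguish the solutions.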